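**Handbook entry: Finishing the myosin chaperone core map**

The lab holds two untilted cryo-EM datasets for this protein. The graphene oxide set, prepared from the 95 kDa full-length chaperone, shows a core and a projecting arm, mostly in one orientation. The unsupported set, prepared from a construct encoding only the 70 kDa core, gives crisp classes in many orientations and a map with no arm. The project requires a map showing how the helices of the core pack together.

1. Match each dataset to its construct. When the same protein looks whole on graphene oxide and truncated in unsupported ice, an intact minority may be hidden among partial molecules, and repeated 2D classification after removing the dominant classes can recover it. Here the unsupported sample never had an arm, so its map can be taken at face value.
2. Clean the unsupported stack by ordinary 2D classification. Keep the large, sharp classes along with good rarer views, because they represent the complete construct. Searching the rejects for an arm would waste time.
3. Build an initial model and refine as usual, using 3D classification if needed to remove remaining poor particles.
4. Keep the graphene oxide particles separate, since they come from a different construct and would mostly add one view.
5. Inspect angular coverage and directional resolution to confirm that the map is evenly resolved. If it is, tilting would cost signal for little benefit.
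6. Compare the helix count with the prediction for the core alone, because that is what was frozen.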